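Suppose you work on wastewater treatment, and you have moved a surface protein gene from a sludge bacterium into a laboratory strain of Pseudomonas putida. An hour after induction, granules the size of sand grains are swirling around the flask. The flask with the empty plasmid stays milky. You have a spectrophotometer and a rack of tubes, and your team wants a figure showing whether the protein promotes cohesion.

When can a standing tube mislead you? It can do so when cells hold together only after forced contact, and then you need to watch an intact pellet disperse under gentle rolling. But your granules assembled in a swirling flask, so ordinary settling is the right measurement.

Mix the cultures, match their starting densities, and stand equal volumes in identical tubes. Read OD600 just below the surface at intervals for four hours, dividing each reading by its starting value. Repeat with three independent cultures. A faster decline than the control's supports protein-dependent aggregation.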